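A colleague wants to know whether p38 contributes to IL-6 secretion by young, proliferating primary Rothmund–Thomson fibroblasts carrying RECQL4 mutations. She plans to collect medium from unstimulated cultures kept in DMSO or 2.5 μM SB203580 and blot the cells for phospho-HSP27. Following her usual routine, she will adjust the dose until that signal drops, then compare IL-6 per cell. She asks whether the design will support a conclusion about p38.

The dose adjustment would undermine it. These cells retain phospho-HSP27 at 2.5 μM even when the drug is acting, and going higher could alter IL-6 through other kinases, such as JNK. She should instead blot total MK2, identifying the activated upper band in DMSO by its increase with anisomycin and removal by phosphatase. Disappearance of that band alone confirms drug action. It doesn't prove full inhibition, so unchanged IL-6 would not exclude p38. I recommend comparing secretion at 2.5 μM in cultures that pass this check.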